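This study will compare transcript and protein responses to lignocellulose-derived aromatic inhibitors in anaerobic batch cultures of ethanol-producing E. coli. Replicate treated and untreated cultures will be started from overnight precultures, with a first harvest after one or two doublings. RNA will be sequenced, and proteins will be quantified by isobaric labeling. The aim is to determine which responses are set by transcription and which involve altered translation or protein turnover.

**Rationale.** The first harvest cannot settle this question alone. Most genes agree at that stage, but frmA and sulfur assimilation transcripts rise twofold or more while their proteins are abundant in both conditions and barely differ. In stationary phase the expression difference reverses, with untreated cells higher. Overall agreement between RNA and protein improves after more than fivefold growth, although some genes, including those for sulfur assimilation, stay discordant. A classification based on one harvest would therefore depend heavily on its timing.

**Sampling.** We will save both inocula and calculate doublings as log2(harvest density/starting density). The main safeguard will be a second harvest after each culture has grown more than fivefold, or beyond roughly 2.3 doublings. We will treat that figure as a guide and record the growth phase of every sample.

**Comparison.** We will calculate treated-to-untreated log2 ratios at each harvest. Because isobaric labeling compresses protein ratios, RNA and protein values will be standardized separately as z = (log ratio − mean)/standard deviation. For each discordant gene, we will also examine protein abundance in both conditions.

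**Precultures.** One or two discordant proteins will be measured in both inocula by a targeted assay. Their RNA and protein will then be compared after one or two doublings in cultures started from overnight precultures and from precultures held in prolonged exponential growth. We will adopt exponential precultures only if the control overnight contains high levels of these proteins and the change closes the gap.

**Reporting.** Early RNA results will stand as measurements of current transcript levels. An early mismatch will be described as transcript induction without a detectable protein difference, with the doublings stated. We will propose altered translation or turnover only after resampling, and only where inoculum levels, ratio compression and delay after a recent transcript change fail to account for the discrepancy.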